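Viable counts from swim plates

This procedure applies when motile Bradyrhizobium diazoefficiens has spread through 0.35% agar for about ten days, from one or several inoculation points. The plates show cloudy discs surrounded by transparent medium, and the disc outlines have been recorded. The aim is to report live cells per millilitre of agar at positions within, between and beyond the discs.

1. Allow for roughly 10⁷ CFU/ml at 4 mm outside a disc and 10⁸ between discs. Thin agar can hide cells and swimmers appear to outrun visible growth, so exponential extrapolation from the outline can fall 100-fold short. These guides come from one strain on four-colony plates, so run a pilot.
2. Reserve an uninoculated plate as the blank, because transparency does not establish sterility.
3. Sample inward to limit carryover. Include several distances, extending out to the detection limit, because one point cannot define a profile.
4. Mix 100 µl of agar with 900 µl of diluent. Vortex for 30 seconds, shake for 10 minutes and revortex to release trapped cells.
5. Spot triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, or to 10⁻⁸ for cloudy samples, to bracket a countable level.
6. After about five days, divide mean colonies by (0.02 ml × total dilution). Include the initial dilution to avoid a tenfold error.
7. Check surprising counts by microscopy of fluorescently tagged cells before rejecting them, as they may be real.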